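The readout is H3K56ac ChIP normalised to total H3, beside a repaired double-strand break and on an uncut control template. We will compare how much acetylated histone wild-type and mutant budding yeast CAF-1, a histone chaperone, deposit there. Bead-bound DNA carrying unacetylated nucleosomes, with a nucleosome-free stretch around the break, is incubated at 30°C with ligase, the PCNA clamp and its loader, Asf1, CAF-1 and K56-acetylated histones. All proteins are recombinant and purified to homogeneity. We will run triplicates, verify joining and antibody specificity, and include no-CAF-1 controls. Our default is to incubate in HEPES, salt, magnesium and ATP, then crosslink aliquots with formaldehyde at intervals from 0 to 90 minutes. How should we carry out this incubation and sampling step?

If the mutant deposits less histone, H3K56ac should accumulate more slowly or to a lower level beside the break. The incubation is adequate provided that nothing else creates or conceals that difference.

Loss of the mark is the first possibility, since deacetylation would make deposited histone look like resident histone. In an extract this could matter greatly, but these proteins are recombinant and homogeneous, and none is a deacetylase. Acetyl-lysine is chemically stable for 90 minutes at 30°C, so inhibitors would have nothing to protect against. Likewise, no acetyltransferase is present to mark the resident nucleosomes. New signal must therefore come from the supplied histones.

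Those histones could bind the bare stretch unaided and be fixed there. However, the no-CAF-1 reactions measure that background, and the uncut template shows how much deposition is independent of the break. Unequal repair could also imitate a deposition defect, but joining is being verified.

Normalisation could hide a difference if all local H3 were newly deposited, because numerator and denominator would rise together. Here, unacetylated nucleosomes flank the gap and contribute to the denominator in fragments spanning it. The total H3 measurement also reports any gain in occupancy directly.

Timing is the next concern, as a slow mutant might eventually fill the gap and match wild type. Sampling from zero onwards allows the rise to be compared as well as the plateau. The clamp loader and ligase consume ATP, but nanomolar enzyme turning over a few times a minute would use only micromolar amounts, well below a conventional millimolar supply. Finally, HEPES has no primary amine to compete for formaldehyde, so aliquots can be fixed directly.

None of these possibilities calls for a change. The incubation should proceed as planned in HEPES, salt, magnesium and ATP at 30°C, with aliquots crosslinked at matched intervals from 0 to 90 minutes.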